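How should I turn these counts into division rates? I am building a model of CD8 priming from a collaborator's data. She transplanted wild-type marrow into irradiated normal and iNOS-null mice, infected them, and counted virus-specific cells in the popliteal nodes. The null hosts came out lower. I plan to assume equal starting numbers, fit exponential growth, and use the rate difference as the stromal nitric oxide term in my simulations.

Equal starting numbers is the assumption to test. Precursors accumulate as an inflamed node retains passing lymphocytes, and that retention can fail in irradiated iNOS-null hosts while working in intact nulls. Your fit would convert missing arrivals into slow division, possibly giving your term the wrong sign.

Ask her for total and bystander lymphocyte counts from infected and uninfected animals of each chimera type, plus unirradiated mice of both genotypes. For every group and both counts, calculate:

R = exp(mean ln infected count − mean ln uninfected count)

Then fit `log(count) ~ group * infection` and inspect the confidence intervals on the interaction. Support for this defect is limited, so let her data decide.

If R sits near one in null hosts while the controls enlarge, these counts cannot identify a division effect. Leave the term unresolved, and do not substitute frequencies, since the cells were still primed under different conditions. If R is comparable, go ahead, checking the sign against the unirradiated pair. Call the result net expansion, because death and exit also contribute.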